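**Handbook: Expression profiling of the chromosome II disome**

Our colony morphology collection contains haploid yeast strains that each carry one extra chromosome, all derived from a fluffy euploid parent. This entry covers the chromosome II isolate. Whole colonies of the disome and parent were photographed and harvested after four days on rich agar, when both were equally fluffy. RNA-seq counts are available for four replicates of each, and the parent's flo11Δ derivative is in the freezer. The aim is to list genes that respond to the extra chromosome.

Extra controls matter when a variant turns smooth and you want to know what smoothness contributes. That calls for a smooth strain retaining FLO11 expression, such as cis3Δ, because flo11Δ alters many genes for reasons beyond shape. Here both strains were equally fluffy, so there is no loss of structure to account for. Compare them directly.

1. Confirm the karyotype of the harvested material, because extra chromosomes can be lost during growth.
2. Check that replicates cluster by strain, so that swapped or poor libraries are caught early.
3. Calculate normalization factors without chromosome II, since its doubled dosage would bias them.
4. Calculate log2 fold changes against the parent, which differs only by that chromosome.
5. Subtract one from the values for chromosome II genes when looking for regulation beyond dosage, because two copies predict twice the RNA.
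6. Control the false discovery rate, since thousands of genes are tested, and report the hits as responses to the disomy. No deletion strain needs to be sequenced.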